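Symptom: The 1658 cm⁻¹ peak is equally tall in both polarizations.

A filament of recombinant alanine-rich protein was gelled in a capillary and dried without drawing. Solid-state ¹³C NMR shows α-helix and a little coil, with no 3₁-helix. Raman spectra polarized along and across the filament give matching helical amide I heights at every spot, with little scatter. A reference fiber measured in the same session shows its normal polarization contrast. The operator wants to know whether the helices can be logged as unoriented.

The ordinary reading applies, and there is no fault to fix.

Matching amide I heights are deceptive when a fiber contains aligned α- and 3₁-helices that contribute comparable intensities. The two respond oppositely to polarization, so such samples need the bands near 1266, 1241 and 1416 cm⁻¹ examined before anyone calls them random. Here, NMR shows that α is the only helix type present. Nothing is available to offset its signal, and α-helices lying along the filament would make the parallel peak clearly taller.

Finish the usual amide I analysis. Fit both spectra with the same peak positions, widths and shapes, leaving their relative scale intact. Take the 1658 cm⁻¹ heights, evaluate P = (I∥ − I⊥)/(I∥ + I⊥), and quote the mean with its spread across spots. The reference fiber already shows that the optics can detect a difference.

With P close to zero and a small uncertainty, log the helices as "consistent with random orientation." As with any measurement at two polarizations, this assumes symmetry around the filament axis and does not exclude every tilted arrangement.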